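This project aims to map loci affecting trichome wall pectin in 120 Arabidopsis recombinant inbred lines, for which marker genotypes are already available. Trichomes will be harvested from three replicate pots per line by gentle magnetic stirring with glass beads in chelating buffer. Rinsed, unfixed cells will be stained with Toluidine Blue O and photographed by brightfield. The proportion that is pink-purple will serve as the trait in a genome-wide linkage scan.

Staining time will be fixed before any lines are phenotyped, with 60 minutes as the default. A conventional stain of a few minutes is adequate after vortexing but misses most pectin-positive trichomes after stirring, probably because intact cells take up dye slowly. A scan based on that reading could map cell fragility instead of pectin.

Since the hour is not an established minimum, both parents and several contrasting lines will first be scored at 5, 30, 60 and 120 minutes. We will adopt a single time at which all have levelled off. Vortexed trichomes will serve as the dye control.

Every harvest will use the same stirring speed and duration. Each sample will comprise 20 µL of suspension and 20 µL of 0.02% aqueous dye, held in a closed tube in the dark at room temperature.

The trait will be the pink-purple count divided by all whole trichomes examined, including blue-green, mixed and faint cells. Lines that remain largely pale will be stained for longer and checked with Ruthenium Red before their values enter the scan.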